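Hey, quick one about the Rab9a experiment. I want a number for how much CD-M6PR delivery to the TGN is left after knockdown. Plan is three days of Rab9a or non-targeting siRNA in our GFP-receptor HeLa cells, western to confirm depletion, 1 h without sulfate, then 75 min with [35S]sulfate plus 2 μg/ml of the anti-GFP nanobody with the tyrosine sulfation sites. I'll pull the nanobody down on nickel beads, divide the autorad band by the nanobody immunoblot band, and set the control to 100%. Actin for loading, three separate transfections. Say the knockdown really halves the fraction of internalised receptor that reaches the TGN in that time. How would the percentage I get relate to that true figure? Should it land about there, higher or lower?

Your ratio is essentially the labelled share of the nanobody that the cells captured, so the question is whether that share tracks arrival. Sulfation assays were established in cultured mammalian cells with cargo that passes through the trans-Golgi and TGN. They rely on the sulfotransferases being confined there, on the label being stable, and on each arrival having a similar chance of being labelled in both conditions. HeLa cells carrying a tightly bound nanobody on GFP-receptor fit the first two well.

The third could fail if knockdown changed sulfation capacity or the time spent in the TGN. For example, a 30% drop in labelling efficiency would turn a true 50% into 35%, while slower TGN exit could push the number up. But Rab9a acts mainly at late endosomes in receptor return, and has no established major role in sulfate activation, sulfotransferase positioning or receptor export from the TGN. A shift that large is unlikely. Comparing total protein sulfation in an aliquot of each lysate would be an easy check on capacity.

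The other thing I'd consider is the denominator. Rab9a loss can change receptor abundance and distribution, but dividing by recovered nanobody corrects for differences in capture and pulldown. The blot does include surface-bound nanobody and misses anything degraded. However, most of this receptor is intracellular, the surface pool internalises quickly, and 75 minutes of continuous uptake leaves limited time for differential degradation. To move 50% to 65%, the denominator would have to undercount by nearly a quarter in the knockdown alone, which is more than I'd expect.

You should land at about 50% of control, with no strong reason to expect a bias either way, provided both bands are in their linear range. Report it as relative TGN delivery per cell-associated nanobody over 75 minutes.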